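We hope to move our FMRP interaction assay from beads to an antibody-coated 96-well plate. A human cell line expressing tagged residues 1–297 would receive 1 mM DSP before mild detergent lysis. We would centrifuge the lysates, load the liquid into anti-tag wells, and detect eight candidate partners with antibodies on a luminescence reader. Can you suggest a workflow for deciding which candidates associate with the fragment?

A quick run would risk scoring real partners as negatives because their wells received so little bait. In a cultured human line, 1 mM DSP causes most of this fragment to sediment when the lysate is cleared. That happens before capture, so a plate suffers just as beads do, and the reader gives no sign of where the protein went.

Bring the crosslinker down to 10 µM, where the fragment is mostly soluble and can be captured with known partners. Rinse the cultures, allow 30 minutes of crosslinking in PBS at room temperature, and follow with 15 minutes in 20 mM Tris, pH 7.5. Make the extracts in chilled 1% NP-40 buffer containing protease inhibitors.

For each candidate, include wells with identically treated lysate lacking the tagged bait to define background. Fleeting contacts may still escape detection, since the extent of crosslinking at this dose is uncertain.

Load the first plate with supernatants from cells treated at 10 µM, and call a candidate positive when it reproducibly exceeds its bait-free background across independent cultures.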